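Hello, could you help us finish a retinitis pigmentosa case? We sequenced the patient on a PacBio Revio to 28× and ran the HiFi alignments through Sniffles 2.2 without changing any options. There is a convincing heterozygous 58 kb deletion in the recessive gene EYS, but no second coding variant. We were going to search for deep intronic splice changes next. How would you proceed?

Treat the genotype as undetermined and check depth first. Sniffles applies its coverage filter above 50 kb to HiFi reads too, so it could retain this deletion yet reject a larger one opposite it. Plot binned coverage over EYS and a few megabases around it, taking copy number as 2 × depth / diploid baseline. Rerun with `--long-del-coverage 1.5`, and verify added deletions against coverage and junction reads. Read large gains from the plot, as tuning and realignment may never recover them. The limited evidence is from Nanopore, so include a known HiFi positive.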